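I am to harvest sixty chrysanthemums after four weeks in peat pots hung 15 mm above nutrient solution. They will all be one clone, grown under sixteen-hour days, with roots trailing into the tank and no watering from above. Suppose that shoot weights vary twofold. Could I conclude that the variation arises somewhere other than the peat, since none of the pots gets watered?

Genetic differences would be the usual suspect, but these plants are a single clone. What bothers me more is that I am treating an air space as a barrier while letting strands grow across it. Wet strands cling together, and the narrow spaces between them pull liquid upwards. A fully wettable channel of 0.5 mm radius lifts water about 30 mm.

My strands are roots, and they have only half that height to span. Some plants will probably form bundles while others won't, so I could be dismissing the peat as uniformly dry when it is among the least uniform things in the tank.

So no, I couldn't conclude that. Just three roots clinging together can hold a pot above 70% water by volume, while an unconnected one may fall below 30%. Before lifting anything, since lifting can create bundles, I'll score each pot as having no roots in solution, separate roots or a continuous wet bundle. Then I'll oven-dry peat from each class and calculate percent water as 100 × grams lost / pot volume in cubic centimetres. I'll compare shoot weights between classes, reporting any difference as an association, because peat compaction could also contribute.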